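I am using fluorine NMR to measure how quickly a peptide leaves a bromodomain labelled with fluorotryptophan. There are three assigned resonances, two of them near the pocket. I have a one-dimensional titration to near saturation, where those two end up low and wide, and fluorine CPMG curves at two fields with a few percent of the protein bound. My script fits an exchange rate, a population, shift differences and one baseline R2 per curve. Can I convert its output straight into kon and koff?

Refit first, with the population fixed from your titration and the bound R2 free to vary. One baseline per curve assumes that free and bound protein relax equally fast, and your two wide peaks suggest otherwise. Even a short peptide can move between bound arrangements, adding relaxation for any nucleus whose shift senses that motion. Your script would compensate with too small a population, inflating Kd and distorting kon, while still giving convincing curves and correct shifts.

1. Check whether the remaining free-bound exchange can explain the endpoint widths. Any large excess points to motion within the complex, and sharpening on warming supports an exchange origin.

2. Obtain Kd at the CPMG temperature and in the same buffer, using the labelled protein. Use full lineshape analysis unless the resonances are in fast exchange.

3. Calculate the bound fraction from the total site and peptide concentrations in the CPMG tube, P and L. It is pB = [S − √(S² − 4PL)]/(2P), with S = P + L + Kd.

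4. Hold pB there and fit both fields with the Bloch-McConnell equations. Give each resonance its own free and bound R2 at each field and a single |Δω| in ppm. Share kex throughout.

5. Convert with koff = (1 − pB)kex and kon = koff/Kd, then rerun over the plausible ranges of Kd, P and L.

6. Run your original script too, and compare its implied Kd, (1 − pB)(L/pB − P), with the titration. The new model should fit at least as well, match the titration shifts, and assign large bound R2 values to the pocket resonances. Its own Kd agreement is built in and proves nothing.

Quote both off-rates, since theory suggests that the original kex absorbs the R2 difference. The experimental evidence for this bias is narrow, so let step 6 show its size in your system. Treat the bound R2 as an effective value that can also absorb concentration errors. Describing the bound conformations would take more data and at least three states.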